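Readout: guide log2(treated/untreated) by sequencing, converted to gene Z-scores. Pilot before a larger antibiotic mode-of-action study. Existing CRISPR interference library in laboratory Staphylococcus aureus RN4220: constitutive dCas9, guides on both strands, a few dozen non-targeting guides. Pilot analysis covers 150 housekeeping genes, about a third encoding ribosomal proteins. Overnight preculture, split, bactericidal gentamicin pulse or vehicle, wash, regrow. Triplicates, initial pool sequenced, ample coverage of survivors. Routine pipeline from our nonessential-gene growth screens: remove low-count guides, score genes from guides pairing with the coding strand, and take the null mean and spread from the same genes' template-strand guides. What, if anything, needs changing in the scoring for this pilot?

The pipeline rests on two conditions that generally hold for nonessential genes. Guides pairing with the coding strand repress strongly yet remain in the library, and template-strand guides repress too weakly to produce a phenotype. Both conditions need checking for housekeeping genes.

Sampling noise from the bactericidal pulse is addressed by ample survivor coverage and triplicates. However, coverage cannot restore guides lost before treatment. With constitutive dCas9, knockdown acts throughout library propagation and the overnight preculture. Most ribosomal protein genes are essential, so their effective coding-strand guides are likely to be scarce by the split. The count filter would then leave some genes unscored and others represented by their least effective guides.

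Template-strand guides should persist better, but weak repression need not be harmless when growth depends closely on gene dosage. Modestly reducing a ribosomal protein can slow translation and growth. The vehicle comparison would largely cancel that cost if it were independent of treatment, but gentamicin killing depends on active translation and energized uptake. Partially repressed cells may therefore survive the pulse differently, plausibly better, and template-strand guides could carry much of the real signal for these genes.

Using them as the null would subtract that response from every gene and probably inflate the spread. True effects would shrink, and if the null shifted towards protection, inert guides would appear sensitizing. With ribosomal proteins making up a third of the panel and likely to shift together, a median or outlier trimming would not reliably repair this.

The non-targeting guides provide a reference that does not depend on repression being harmless. Taking 36 as an example, their mean is uncertain by about one sixth of a standard deviation and their spread by about 12%. That is adequate for ranking genes in a pilot, although not for precise extreme-tail probabilities.

The scoring should therefore change. Take the null mean and spread from the non-targeting guides, and score each gene's coding-strand and template-strand guides separately, allowing for guide number. Apply the count filter to the initial pool, reporting any gene and strand with too few remaining guides as unmeasured rather than unaffected.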